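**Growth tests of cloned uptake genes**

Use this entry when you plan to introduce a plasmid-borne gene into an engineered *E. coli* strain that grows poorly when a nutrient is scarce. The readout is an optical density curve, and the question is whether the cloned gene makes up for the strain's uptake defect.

1. Include the plasmid-free host and an unrelated-insert vector. Empty vector alone can mislead: in the prophage-carrying mutant GR536, empty pBAD30 promotes lysis that an irrelevant insert can reduce, imitating rescue.

2. Check any unvalidated empty vector beside those two controls, because the effect depends on the host–vector pair. Use restrictive and replete media, leaving out antibiotic so that all strains share the same conditions.

3. Read OD600 about every six minutes and plot it linearly, since brief stalls or dips below about 0.25 are easily missed. Keep the empty vector when the curves agree.

4. Replace an empty vector that dips more than the others with the unrelated-insert or cloning-site-deleted version, so that vector damage does not set your baseline. To look for phage, spot dilutions of supernatant from the dip on a sensitive lawn, and count viable cells too.

5. Add an inactive candidate where possible, to tie any benefit to protein function.

6. Record complementation only when the candidate beats the controls specifically in restrictive medium, then confirm transport by measuring uptake.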